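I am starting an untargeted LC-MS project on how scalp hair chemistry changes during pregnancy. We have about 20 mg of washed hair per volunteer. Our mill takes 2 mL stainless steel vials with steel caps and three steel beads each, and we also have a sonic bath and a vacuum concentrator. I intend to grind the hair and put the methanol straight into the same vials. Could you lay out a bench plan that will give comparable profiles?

A hair profile is made up of everything the methanol dissolves, whether it comes from the powder or from the surfaces around it. When steel beads run in a plastic tube, they score its wall, and solvent added afterward picks up contaminants that can suppress analyte ions. People using such tubes should move the powder out dry and weigh what they recover.

Your vials and caps are steel, so the beads have no plastic to score. Extract in the vials as you intended, since moving the powder would only cost you material.

1. Rinse the vials and caps three times with methanol. Give the beads three washes in water and three in isopropanol. Let everything dry fully.
2. Dry the hair under vacuum until its mass is steady, which takes around five hours. Residual moisture would distort the weights.
3. Cut it into short lengths and record the mass placed in each vial.
4. Mill it dry with three beads for about 30 seconds. Using spare hair, settle on the shortest time at which blank-filtered feature counts stop rising.
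5. Add 1 mL of methanol to each vial, close it tightly and sonicate for one hour in an ice bath.
6. Centrifuge until clear, decanting into clean centrifuge tubes first if your rotor cannot take the vials. Collect the same volume of supernatant from every sample.
7. Evaporate under vacuum at room temperature. Redissolve in 100 µL of 1:1 acetonitrile and water, and pipette into glass inserts.
8. Inject a pooled extract at several volumes, and choose the one giving the most features with little saturation.
9. Run the samples alongside blanks that have been through every step, including milling. Remove features below three times their blank intensity.
10. Divide each intensity by the dry hair mass from step 3, since that whole amount was extracted.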